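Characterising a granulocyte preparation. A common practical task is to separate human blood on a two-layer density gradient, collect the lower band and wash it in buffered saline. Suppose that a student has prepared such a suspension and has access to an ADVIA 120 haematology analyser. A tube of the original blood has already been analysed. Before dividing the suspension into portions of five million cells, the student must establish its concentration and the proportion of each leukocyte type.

Determine the proportions from a stained cytospin, or by flow cytometry with lineage markers, and disregard the analyser's differential for the suspension. The instrument classifies cells by myeloperoxidase, which neutrophils release during even careful separation. Weakly stained neutrophils enter the monocyte gate, making a nearly pure preparation look contaminated.

The analyser remains useful for concentration, because its baso channel depends on nuclear features. Divide five million by the baso total per millilitre to obtain the portion volume in millilitres. Then multiply each cytospin or flow fraction by five million, and record the method. Flow is preferable when a small monocyte fraction must be known precisely.

The original blood's differential is valid for the donor, but cannot describe a band selected by density.

The size of the error is not established, and the evidence comes from a single laboratory. Students can look for it by comparing blood and suspension plots. Degranulation moves the neutrophil cloud leftwards in the peroxidase display while leaving the baso pattern in place.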